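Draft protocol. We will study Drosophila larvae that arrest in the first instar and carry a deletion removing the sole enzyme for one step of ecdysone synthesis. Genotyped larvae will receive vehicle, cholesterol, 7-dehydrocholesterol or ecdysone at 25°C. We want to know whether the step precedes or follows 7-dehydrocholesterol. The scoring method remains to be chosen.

Comments. Counting first molts would use early progress as evidence of rescue, which misleads when a weak system can start but cannot finish. After RNAi, extra precursor can produce one molt without bypassing the defect, probably by driving the remaining enzyme.

That requires some activity to remain, and this deletion leaves none. Substrate supplied before the missing step should not get through, so an ordinary molting score answers the question.

1. Feed matched groups in replicate vials.
2. Count second instars, confirming that ecdysone permits molting and vehicle does not.
3. If 7-dehydrocholesterol permits molting and cholesterol does not, place the step between them. If only ecdysone works, place it after 7-dehydrocholesterol.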